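A yeast geneticist would naturally assume that cells adding little volume before committing to division have hurried the decision. Yet volume gain depends on growth rate as well as time, so sluggish mutants get flagged despite normal timing.

A microbiome researcher might assume that equal subsampling makes antibody-coated and uncoated bacterial fractions comparable. Yet their original difference in sequencing depth can still sway the coating score, possibly through error filtering. Each score has an overlooked input.

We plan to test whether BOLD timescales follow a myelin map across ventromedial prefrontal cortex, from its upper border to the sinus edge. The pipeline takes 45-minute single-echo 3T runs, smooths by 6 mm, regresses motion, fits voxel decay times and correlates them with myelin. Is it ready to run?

Ask what else varies across the units compared, since a second input can supply a trend by itself.

| Case | Score | Intended property | Extra input |
|---|---|---|---|
| Yeast | Volume gain | Division control | Growth rate |
| Bacteria | Coating index | Antibody targeting | Depth imbalance |
| Cortex | Decay time | Neural persistence | Signal quality |

If lightly myelinated voxels lie near the sinuses, they could appear slow for reasons unrelated to myelin.

Learn the direction separately, because the analogies cannot give it: low temporal signal-to-noise ratio (tSNR) can bring longer apparent timescales, possibly through slow noise. Results differ across laboratories, so add a plot of decay time against tSNR before running. Regress out tSNR, test whether the residual map recurs in an independent acquisition, and only then relate it to myelin.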